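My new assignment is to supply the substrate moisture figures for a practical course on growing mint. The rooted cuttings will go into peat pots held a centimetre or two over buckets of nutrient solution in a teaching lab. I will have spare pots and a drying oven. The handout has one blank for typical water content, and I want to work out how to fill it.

Peat can be very wet without touching the liquid below it. In 'Euro' chrysanthemums over stirred solution in humid air, cubes range from less than 30% water by volume when newly transplanted to more than 70% where bundled roots bridge the gap. I have mint and probably drier air, so I can't borrow those numbers, but I should check before calling any one value typical.

The important thing is to see the roots undisturbed, because hoisting a lid could make them clump. I'll cut a covered viewing hatch and write down the gap and pot height. Then I'll mark each pot as unconnected, connected by separate roots, or connected by a continuous wet bundle.

Spares from all the categories present go into the oven, once in the first days and once when the mint is established. I won't guess that the middle category is dry. Multiplying grams lost by 100 and dividing by pot volume in cubic centimetres gives the percentage.

I'm replacing the blank with a table showing each category's frequency, water content and days since transplanting.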